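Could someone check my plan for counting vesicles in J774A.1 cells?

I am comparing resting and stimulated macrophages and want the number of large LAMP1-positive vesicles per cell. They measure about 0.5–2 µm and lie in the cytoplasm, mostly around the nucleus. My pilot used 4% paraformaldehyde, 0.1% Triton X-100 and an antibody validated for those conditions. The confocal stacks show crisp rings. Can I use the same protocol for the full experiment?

Keep your 0.1% Triton step and apply it identically to both groups. Antibodies have to cross the plasma membrane to reach these compartments, and your pilot shows that they do.

That concentration becomes a problem when the objects being counted are large extracellular vesicles perched on the outside of fixed cells. Those can detach or break apart, so they need far weaker detergent, and their stained counts still run low. Yours lie in the cytoplasm. They are late endosomes and lysosomes held within the fixed cell, so stripping from the surface does not apply.

You can follow the ordinary workflow.

1. Fix with 4% paraformaldehyde in PBS as in your pilot, typically for 15 minutes at room temperature, and rinse three times.
2. Permeabilize in 0.1% Triton X-100 in PBS for the time you used before, usually 5–10 minutes, and rinse again.
3. Block for 30–60 minutes with 5% serum from the secondary antibody's host species.
4. Add the LAMP1 antibody at its validated dilution for an hour, followed by three PBS washes.
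5. Add the fluorescent secondary for an hour in the dark. Wash, counterstain with DAPI, and mount.
6. Image the full depth of the cells with the same settings throughout, choosing fields in the DAPI channel so that vesicle abundance does not influence you.
7. Outline each cell and count the rings in three dimensions, using one size cutoff and one intensity threshold for all samples.

Include a control without primary antibody and an isotype control, since macrophage Fc receptors can bind antibodies. Inspect the crowded region near the nucleus to make sure that touching rings are counted separately. Then compare the groups using independent cultures as your replicates.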